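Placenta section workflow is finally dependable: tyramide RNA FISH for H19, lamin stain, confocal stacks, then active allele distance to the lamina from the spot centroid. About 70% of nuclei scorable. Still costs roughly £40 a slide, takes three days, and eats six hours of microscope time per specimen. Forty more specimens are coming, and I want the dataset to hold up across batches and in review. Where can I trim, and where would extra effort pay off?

Put the extra effort into showing that the spot marks the allele. H19 RNA is abundant and stable and can form one compact spot well away from either allele, though this may not happen in placenta. Tyramide deposition can also enlarge spots and shift their centroids. First, on three or four specimens, follow the tyramide step with DNA FISH for the locus. In nuclei showing both alleles, measure each spot's 3D distance to the nearest one. If spots consistently fall within about 1 µm, use the RNA to identify the active allele and measure from its DNA signal. If many are distant, drop H19 as the tag, since the nearest allele need not be the source. H19's introns are tiny, so intron probes may struggle. Try nascent IGF2 RNA, validated the same way. Provided imprinting is established in your specimens, it marks the paternal copy, leaving the other as the presumed active H19 allele. Without DNA FISH, report only RNA position.

The biggest saving is probably microscope time. Subsample your existing data to see where specimen medians stabilize, perhaps at 50 to 100 nuclei per cell type, since specimens are your replicates. Then acquire cropped stacks unattended, keeping 0.2 to 0.3 µm steps, or use a spinning disk.

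To cut cost and labor, mount two or three specimens per slide, use small hybridization chambers and process 8 to 12 specimens together. Directly labeled oligos are worth a pilot, as they drop the amplification steps if autofluorescence allows, but image them before denaturing for DNA FISH.

Across batches, mix study groups, include a reference block, standardize fixation and tyramide timing, and check channel alignment with beads. Score blind, separate cell types, exclude cut nuclei and report why the other 30% failed in each group.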